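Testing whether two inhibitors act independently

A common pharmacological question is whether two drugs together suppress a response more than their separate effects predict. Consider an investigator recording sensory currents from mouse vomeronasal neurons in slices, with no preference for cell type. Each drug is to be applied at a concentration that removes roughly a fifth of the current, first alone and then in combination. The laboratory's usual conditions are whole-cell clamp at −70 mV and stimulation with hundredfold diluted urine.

Such data arise as ratios of peak currents in one neuron, so their precision depends on how far the control peak stands above the noise. Independence predicts a combined block of a + b − ab, where each fraction is 1 − I(drug)/I(control). Two 20% blocks thus predict 36%. With the few picoamperes that dilute urine evokes, even the single-drug effects are lost, and a departure from the prediction cannot be judged.

The appropriate stimulus is the sulfated steroid E1050 (17β-estradiol 3,17-disulfate) at 10 nM. Responding cells yield about 500 pA at −70 mV, so a departure of ten percentage points amounts to 50 pA. These cells are uncommon, at roughly a tenth or far fewer, and must be sought in the apical layer. Because support for this amplitude is narrow, it should be confirmed locally.

Each responder receives well-spaced 5 s pulses in vehicle, each drug and the mixture, with matched solvent and intervening washouts. Vehicle repeats reveal rundown and the coefficient of variation. With n pulses per condition, each small block has a standard error near CV × √(2/n), which must be well below the departure sought.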